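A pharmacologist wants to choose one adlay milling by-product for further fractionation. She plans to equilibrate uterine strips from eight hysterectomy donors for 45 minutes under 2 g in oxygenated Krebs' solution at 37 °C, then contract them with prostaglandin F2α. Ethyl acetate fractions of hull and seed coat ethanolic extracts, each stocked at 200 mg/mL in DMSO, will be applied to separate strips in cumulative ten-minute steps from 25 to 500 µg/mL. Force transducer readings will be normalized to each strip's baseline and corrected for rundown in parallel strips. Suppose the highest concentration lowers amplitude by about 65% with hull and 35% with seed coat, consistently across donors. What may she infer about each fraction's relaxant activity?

A force transducer reports tension, whatever causes it to change. If neither fraction contained a relaxant, amplitude could still fall through fatigue, a fading response to prostaglandin F2α, or the solvent. The parallel strips account for the first two, leaving DMSO to be considered.

Reaching 500 µg/mL from a 200 mg/mL stock is a 400-fold dilution, giving 0.25% DMSO at the top of the cumulative series. That concentration usually has little effect on myometrial contraction and is very unlikely to produce a 35% fall, let alone 65%. Both stocks also have the same concentration, so the strips receive equal solvent at each step. Two inactive fractions would therefore give similar, nearly flat corrected curves, and DMSO cannot explain a consistent 30-point gap. Adding matching DMSO to the rundown strips would remove any small contribution to the absolute values.

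Tissue injury could also lower force, since a damaged strip and a relaxed strip both pull less. To reverse the ranking, however, injury would have to account for about half of the hull response, within a short exposure, while sparing the seed coat strips. Nothing described points to that, and recovery of contractions after washout would readily confirm reversibility.

She may infer that both fractions inhibit prostaglandin-induced contraction of human uterine strips in vitro, with hull producing nearly twice the inhibition at 500 µg/mL. Hull is the reasonable choice for further fractionation. The comparison describes activity per mass of crude fraction at that concentration, so it does not establish a twofold difference in potency, a mechanism or efficacy in patients. Hull reaches 50% inhibition within the tested range, whereas seed coat does not.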